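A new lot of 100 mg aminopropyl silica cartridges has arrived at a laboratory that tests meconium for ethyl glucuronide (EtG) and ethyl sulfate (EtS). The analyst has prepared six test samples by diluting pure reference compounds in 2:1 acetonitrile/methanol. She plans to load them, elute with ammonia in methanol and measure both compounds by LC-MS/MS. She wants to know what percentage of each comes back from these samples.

The calculation follows from how a peak arises. Within the linear range, its area is S = k × n × r × m, where k is the instrument response per unit amount, n is the amount loaded, r is the fraction recovered, and m describes suppression or enhancement by accompanying material.

With meconium extracts, methanolic ammonia releases interferences along with the analytes, so m can depart substantially from 1. That is when it pays to elute EtS with ammonia in acetonitrile, remove interferences with 1% formic acid in methanol, and release EtG at 3%.

These six samples contain only reference compounds and solvent. There are no meconium interferences to separate, so m is approximately 1 and the planned single elution is right. An unextracted reference containing the same amount gives S₀ = k × n. Dividing the two expressions gives r = S/S₀.

1. Condition each cartridge with 1 mL methanol, followed by 1 mL of 1% aqueous formic acid.
2. Load a measured volume of test sample.
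3. Rinse with 1 mL methanol and dry under vacuum for 3 minutes.
4. Collect both analytes together in 1 mL of freshly prepared 5% ammonium hydroxide in methanol.
5. Evaporate under nitrogen at 50 °C and dissolve the residue in 100 µL of 0.1% aqueous formic acid.
6. Prepare the reference with the same nominal amounts in 100 µL of that final solvent.
7. Inject equal volumes, calculate 100 × S/S₀ for each compound, and report the mean and spread of the six values.

Expect nearly complete recovery. If it is low, assay the flow-through, the rinse and a second elution to locate the missing material. The result answers her question about recovery from solvent, while performance with patient specimens requires a separate check using spiked meconium.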